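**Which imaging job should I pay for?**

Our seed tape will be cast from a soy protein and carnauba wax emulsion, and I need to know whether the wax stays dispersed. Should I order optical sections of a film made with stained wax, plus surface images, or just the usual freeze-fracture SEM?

**Best answer**

Fracture images come from scanning a broken edge, where layers can go unresolved. Pea protein films with candelilla wax look unlayered that way, yet stained sections show three layers by differential interference contrast (DIC). For soy and carnauba, that is a risk to check.

Choose the first option. Add Sudan Red III to the wax before emulsifying, compare sections with a lipid-free control by DIC at 200×, check redness in bright field, and image both faces by SEM. Say "dispersed" only if the color is even and neither face looks coated.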